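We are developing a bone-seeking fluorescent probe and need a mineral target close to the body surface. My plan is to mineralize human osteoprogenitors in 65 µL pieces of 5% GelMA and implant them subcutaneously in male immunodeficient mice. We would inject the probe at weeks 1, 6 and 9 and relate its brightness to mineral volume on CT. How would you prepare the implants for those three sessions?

Prepare them with BMP-2, or your later sessions will have no target. Beneath mouse skin, these precultured gels lose their CT signal within weeks and form no bone on their own. A dark image at week 9 would then look like a failure of your probe.

For the week 1 session, start preculture with three days in growth medium containing 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES. Follow with osteogenic medium, for one or four weeks of culture in total. This makes gels given BMP-2 detectable on CT by one week, but does not itself make mineral last.

Persistence comes from loading each gel at implantation with BMP-2, for which the starting dose is 22.5 µg in 40 µL fibrin glue. The implant becomes bone with marrow, and its mineralized volume rises for about two months.

Give every gel both treatments, keep all three sessions, and compare each fluorescence reading with a CT volume taken that same day.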